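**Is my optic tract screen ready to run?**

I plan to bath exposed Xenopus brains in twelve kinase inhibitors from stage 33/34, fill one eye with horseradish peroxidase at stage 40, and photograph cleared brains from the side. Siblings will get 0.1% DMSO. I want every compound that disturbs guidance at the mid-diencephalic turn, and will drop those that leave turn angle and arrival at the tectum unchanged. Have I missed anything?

**Best answer**

You are labelling a whole population, but discarding compounds on scores that its successful members can earn alone. A test so easily passed gives the same answer for healthy and badly weakened systems. Membrane biochemists meet this when testing attachment to lipid rafts: even loosely attached proteins resist cold detergent, so mutant and normal cells look alike.

In your brains, whichever axons clear the turn will supply both the angle and the arrival. You would probably throw away real hits, because guidance failure here is often a partial stall. Many axons stop, while the others turn correctly and reach the tectum.

Before starting, add a measure of how much gets through. On blinded images, locate the turn from landmarks fixed in controls. Divide the tract's greatest width beyond the turn by its width at the turn, taken perpendicular to its course. Do this for every well-filled brain, including those with an innervated tectum, and make it your primary test for stalling. Expect siblings to give about 1. For any compound that lowers the ratio, inspect both widths and confirm that axons end at the turn.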